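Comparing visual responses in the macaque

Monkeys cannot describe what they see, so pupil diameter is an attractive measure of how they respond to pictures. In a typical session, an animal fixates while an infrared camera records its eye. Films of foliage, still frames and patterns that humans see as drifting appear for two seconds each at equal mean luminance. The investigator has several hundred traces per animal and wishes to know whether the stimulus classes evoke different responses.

Score each trial from onset to offset: subtract the prestimulus diameter from every sample and average the results. Use this window for all classes. Although the first second is often discarded as light reflex, it can contain stimulus-specific activity. Human traces can separate at about 350-500 ms, with motion illusions producing a temporary constriction. A late average mostly samples the recovery and may suggest dilation alone.

The human timings are provisional and should not be assumed for macaques. Overlay pilot traces to locate the separation, remembering that a brighter onset may prolong the reflex. Across the early divergence, roughly 400-650 ms in people, fit diameter = a + b × time. Compare slopes within each animal. A negative b identifies constriction that later dilation may cancel in the mean. Publish complete traces, and state whether excluding the first second affects the inference.

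Finally, pair each drifting pattern with a non-illusory rearrangement of its elements, preserving luminance, colour and, ideally, contrast and spatial frequency. Constriction alone does not establish that a monkey sees motion, because physical image features also drive the pupil.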